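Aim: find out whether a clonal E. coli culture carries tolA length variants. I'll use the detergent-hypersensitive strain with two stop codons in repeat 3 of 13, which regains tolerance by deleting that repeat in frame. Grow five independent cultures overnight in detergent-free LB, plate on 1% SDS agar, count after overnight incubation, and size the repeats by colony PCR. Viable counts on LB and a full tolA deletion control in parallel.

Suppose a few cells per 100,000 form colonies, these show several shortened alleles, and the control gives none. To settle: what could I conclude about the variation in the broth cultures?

The colonies must have restored TolA function, since the deletion control gives none and the PCR products are shortened. The remaining question is whether the deletions happened in the broth or after plating. To arise on the plate at this frequency, they would need the sensitive parent to keep growing, or stay viable long enough to rearrange the gene and rebuild its envelope. Cells lacking TolA are rapidly damaged by 1% SDS, and colonies must appear overnight, so there is little opportunity. The broth, in contrast, provides many generations of unselected replication, and a few per 100,000 is a reasonable frequency for deletion between tandem repeats.

Colonies of the same size class may be siblings, so the count is a variant frequency and not a mutation rate. It covers in-frame deletions that remove repeat 3 and leave a working protein.

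I could conclude that the clonal cultures already contained tolA length variants before meeting detergent, comprising several different shortened alleles, at a combined frequency of at least a few per 100,000 cells.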